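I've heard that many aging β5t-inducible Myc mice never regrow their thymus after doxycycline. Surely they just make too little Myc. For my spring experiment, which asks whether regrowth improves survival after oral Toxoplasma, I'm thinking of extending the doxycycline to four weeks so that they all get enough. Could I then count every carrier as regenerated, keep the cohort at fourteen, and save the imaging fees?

I must still classify each mouse by ultrasound before infection shrinks its thymus. Weak Myc activity is only one possible explanation, and a missed rare progenitor is another, so longer dosing may fix nothing. The two-week pulse yields about one responder in three, and counting all carriers as regenerated would dilute their benefit. I can try four weeks in an uninfected pilot, calibrating scans against cell counts. Unless nearly all of those regrow, I'll induce at least 42 for my fourteen responders and analyze enlarged, unenlarged and control mice separately.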